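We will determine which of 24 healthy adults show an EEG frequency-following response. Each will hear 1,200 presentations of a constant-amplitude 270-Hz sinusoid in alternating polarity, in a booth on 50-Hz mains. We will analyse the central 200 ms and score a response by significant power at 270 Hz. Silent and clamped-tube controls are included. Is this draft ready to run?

Comments. Everything rests on one criterion, which would undercount if real responses could take a form that it ignores. That happens with amplitude-modulated tones, where some healthy listeners respond detectably at a sideband but not at the carrier, so either must count. It requires additional frequencies in the sound, however. Your steady sinusoid has no sidebands, and 270 Hz avoids the mains harmonics. Proceed as drafted.

1. Subtract the two polarity averages and transform the window without padding.
2. Divide power at 270 Hz by the mean of 20 neighbouring noise bins.
3. Test against F(2, 40) at 0.05, and report each response as present or not detected.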